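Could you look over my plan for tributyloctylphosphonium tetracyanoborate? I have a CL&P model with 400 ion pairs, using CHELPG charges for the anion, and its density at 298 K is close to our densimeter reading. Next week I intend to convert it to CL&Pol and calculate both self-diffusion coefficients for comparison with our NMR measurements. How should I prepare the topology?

Replace the anion charges first. Despite your good density, CHELPG charges can make tetracyanoborate aggregate once it is polarizable, slowing both ions roughly four- to sevenfold.

Compute atomic dipole moment corrected Hirshfeld (ADCH) charges from the optimized anion's wavefunction in Multiwfn. Average equivalent atoms, keep the total at −1, and enter the values before adding Drude particles. Scale Lennard-Jones well depths only between cations and anions, or diffusion will be far too fast.

Support for this is limited to phosphonium salts at 298 K, so check anion–anion contacts, density and your NMR coefficients before production.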